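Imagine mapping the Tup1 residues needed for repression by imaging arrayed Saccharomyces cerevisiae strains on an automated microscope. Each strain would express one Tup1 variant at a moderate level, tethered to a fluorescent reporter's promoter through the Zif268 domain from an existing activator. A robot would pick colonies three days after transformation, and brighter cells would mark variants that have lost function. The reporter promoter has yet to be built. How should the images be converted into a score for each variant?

A variant yields an image only after it yields a colony. The data thus pass through two stages, growth and then fluorescence, and a fair map requires that the first stage not discard variants for being functional.

Zif268 puts that requirement at risk. Fused to Tup1, it can keep colonies too small to pick for more than a week, even at moderate expression. The robot could miss the wild-type reference and any variants that behave like it, and no image analysis can recover absent strains.

The favoured account is that Zif268 delivers Tup1 to other genomic sites and represses genes needed for growth. Its susceptibility might come from recognising just nine bases where TetR recognises 19, or equally from another difference, such as how much protein builds up. TetR–Tup1 allows normal colony growth, which gives the following procedure.

1. Fuse wild-type Tup1 and every variant to TetR. The HAC1 promoter on a centromeric plasmid is one suitable way to express them.

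2. Put four tet operators into a TEF1 promoter driving the reporter.

3. Transform the array, including empty vector, and record colony sizes before picking.

4. Image at fixed settings, outline individual cells, and subtract the background of nonfluorescent yeast.

5. Calculate R = signal with empty vector / signal with fusion, using the same modified promoter. Expect wild-type Tup1 to repress more than 100-fold. Score each variant as log R(variant) / log R(wild type), so that one means full function and zero means none.

6. Count bright cells separately. Somewhat under a tenth escape even with wild-type Tup1, perhaps from plasmid loss or perhaps from variable repressor levels, so a small bright minority does not mark a defective variant.

7. Confirm that 50 µM tetracycline restores fluorescence throughout the repressed populations.

Build the array on TetR and score it against wild-type TetR–Tup1.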